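A neuroscientist watching a brain slice grow dimmer would naturally assume that the indicator was bleaching. I've been reading that with Archon1, a voltage sensor that lamps excite only weakly, the decline possibly comes from the tissue's intrinsic fluorescence. The cause is untested, but I take the wider point that averaging over tissue collects light from all its constituents.

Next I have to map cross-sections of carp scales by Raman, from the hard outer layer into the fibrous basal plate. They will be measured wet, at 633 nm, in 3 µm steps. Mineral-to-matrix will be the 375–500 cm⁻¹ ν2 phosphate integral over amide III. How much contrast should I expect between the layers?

I too will have a weak target amid plenty of tissue, so the tissue may supply much of the reading. Apatite is my indicator and collagen my background, although mine would vary with depth where theirs varies with time. Bone matrix has a known shoulder near 393 cm⁻¹. If scales share it, the basal plate will look too mineralised, and the fold difference between layers too small. I can't say by how much.

An EDTA-demineralised scale should settle whether the shoulder is present. If so, I must avoid both integrating it and resting a baseline on it. I'll describe 375–500 cm⁻¹ with five non-negative Gaussians, tying one to about 392 cm⁻¹ for collagen, and compare the layers using only the sum of the four phosphate areas.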